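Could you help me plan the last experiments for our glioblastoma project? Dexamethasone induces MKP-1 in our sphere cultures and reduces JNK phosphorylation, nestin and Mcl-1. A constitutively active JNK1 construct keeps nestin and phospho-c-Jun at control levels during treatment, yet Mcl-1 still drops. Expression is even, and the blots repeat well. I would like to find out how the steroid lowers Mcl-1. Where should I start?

Most people would start testing other pathways, taking the nestin rescue as proof that JNK signaling was restored. But you restored only JNK1. Its relatives remain exposed to MKP-1, and one of them may maintain Mcl-1. Since c-Jun is a shared substrate, it cannot reveal that gap.

First establish which JNKs your spheres express and the steroid suppresses, including JNK3 in these neural cells. Put your main effort into depleting each separately, without steroid. Verify that the others are spared, and blot nestin and Mcl-1 together. Nestin following JNK1 while Mcl-1 follows a relative would indicate divided roles. If single knockdowns do nothing, combine them.

In parallel, see whether two chemically distinct pan-JNK inhibitors each lower Mcl-1. Then deplete the glucocorticoid receptor and MKP-1 in turn during treatment. Protection puts Mcl-1 downstream of them, although MKP-1 also inactivates p38 and ERK.

If these tests agree, the implicated isoform is the probable mediator, and you can check by supplying its active form during treatment. Turn to other pathways if confirmed JNK blockade leaves Mcl-1 unchanged or restoring every relevant isoform fails.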